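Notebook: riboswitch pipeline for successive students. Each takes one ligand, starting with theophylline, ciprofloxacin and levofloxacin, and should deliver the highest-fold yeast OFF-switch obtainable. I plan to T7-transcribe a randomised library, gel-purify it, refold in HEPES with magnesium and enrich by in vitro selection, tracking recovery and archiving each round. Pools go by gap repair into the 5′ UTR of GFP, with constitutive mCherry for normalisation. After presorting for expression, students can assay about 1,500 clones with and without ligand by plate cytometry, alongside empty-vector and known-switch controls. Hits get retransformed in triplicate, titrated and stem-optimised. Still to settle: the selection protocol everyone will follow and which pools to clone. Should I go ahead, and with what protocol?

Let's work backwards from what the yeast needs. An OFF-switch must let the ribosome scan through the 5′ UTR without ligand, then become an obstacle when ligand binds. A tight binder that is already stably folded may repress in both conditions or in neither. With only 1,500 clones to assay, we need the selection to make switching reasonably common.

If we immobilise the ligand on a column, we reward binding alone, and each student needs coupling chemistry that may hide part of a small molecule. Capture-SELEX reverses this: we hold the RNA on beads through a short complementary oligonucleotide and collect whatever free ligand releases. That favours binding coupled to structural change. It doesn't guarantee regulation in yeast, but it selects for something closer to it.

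Before making it our only method, we should ask which assumption remains untested. We are assuming that the best regulators can be captured in the first place. Yet an RNA whose own fold ties up the docking sequence will pair poorly with the oligonucleotide and be washed out each round. Our recovery curves would still look healthy, and we would never see what was missing.

We can't work out from principles whether such RNAs regulate well. Here the answer comes from a limited set of experimental results: column pools give mostly non-switchers, but their rare exceptions can be the strongest switches and can hybridise poorly. How often this happens is unknown. Still, finding a one-in-300 clone with 95% probability takes about 900 assays, which we can afford.

So we go ahead with capture and column selection side by side from the starting library, never in series, for every ligand we can tether with its binding groups exposed. We screen a few hundred capture clones and put the rest into late column pools, however poor their averages. Checking whether column winners hybridise then tells us if capture could have found them.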